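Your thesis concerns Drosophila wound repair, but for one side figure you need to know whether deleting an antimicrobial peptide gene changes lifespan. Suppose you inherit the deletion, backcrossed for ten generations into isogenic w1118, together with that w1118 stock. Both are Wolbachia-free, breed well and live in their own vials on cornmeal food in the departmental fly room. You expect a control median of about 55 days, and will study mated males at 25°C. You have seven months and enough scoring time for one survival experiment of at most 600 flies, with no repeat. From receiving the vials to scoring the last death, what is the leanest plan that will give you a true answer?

Start with what comes in each vial besides the genotype. Ten backcrosses have removed most unrelated variation, although DNA close to the deletion remains, and a few more crosses would do little about that. Wolbachia is already excluded. Food and temperature affect lifespan, but both genotypes will share them.

Each vial also carries its own microbes, passed to offspring on eggshells and soiled food. Separately kept stocks can acquire different gut bacteria and persistent infections, such as Nora virus or Drosophila C virus, while still breeding well. An infection in just one stock could shift survival by days and look exactly like the effect of losing an immune gene. We do not know that this has happened, but extra replicate vials would all inherit the same problem, and you have no repeat.

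Bleaching eggs removes these surface-borne passengers. Stopping there would leave recolonisation to chance, and keeping the flies sterile could hide the peptide's function. Both stocks therefore need the same bacteria back, from cultures, because fly faeces could return the viruses. Any microbial difference that the deletion then causes is a fair part of its effect.

There is time for this. Two weeks of expansion, six weeks for treatment and breeding, and about thirteen weeks until the last death total roughly five months. With a typical lifespan spread of twelve days, 150 males per genotype should reveal a difference of about 10%, allowing for modest variation between vials.

Bleach eggs from both stocks, give both the same cultured Acetobacter and Lactobacillus mixture, and rear two generations at matched density. Allow two days' mating, then set up ten vials of fifteen males per genotype, intermingled at 25°C. Transfer and score three times weekly until all die, analysing with vial as the replicate. Unequal infection is only a risk, but with it addressed I am fairly confident you will get a true answer.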